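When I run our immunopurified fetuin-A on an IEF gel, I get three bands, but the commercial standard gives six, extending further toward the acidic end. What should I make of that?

Your prep most likely lacks the more heavily sialylated or phosphorylated forms of fetuin-A. Either the purification selected a subset, or your source never had them. Check the standard's species and origin first, because commercial fetuin is often bovine and wouldn't be expected to match human protein.

The quickest test is an IEF immunoblot of starting material, flow-through and eluate beside the standard, using an independent polyclonal. Desalt and load equal amounts of fetuin-A, since underloading alone can hide minor bands.

Acidic bands in the flow-through suggest that your antibody prefers certain forms, so reduce the load or switch to a polyclonal or anion exchange. If they are in the input but neither fraction, they may still be bound and need stronger elution. If the eluate has gained more basic bands, suspect loss of sialic acid or phosphate, and work cold, neutralise promptly and add sialidase and phosphatase inhibitors. If the input has the same three bands, your purification is fine.

To identify the modification, treat both proteins with neuraminidase and alkaline phosphatase, separately and together, and see which makes the patterns converge.

The prep may be perfectly usable as an antigen, but confirm that it represents your source before using it as a calibrator or for functional or glycan studies. If the column has selected glycoforms, even antibodies to distant sites might bind differently. That is uncertain for fetuin-A, so check your assay antibodies against equal amounts of your prep and protein purified from the same source by anion exchange.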